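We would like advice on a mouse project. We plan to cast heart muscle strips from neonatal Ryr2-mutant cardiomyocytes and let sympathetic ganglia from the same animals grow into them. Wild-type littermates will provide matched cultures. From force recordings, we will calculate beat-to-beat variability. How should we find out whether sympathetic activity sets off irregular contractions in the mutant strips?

Most people would start with isoprenaline, and you should include it, but a steady trace would not settle your question. In innervated human engineered muscle carrying either of two KCNH2 variants, it misses irregularity that nicotine under atropine provokes. Whether that extends to mouse tissue or Ryr2 is unknown, so test it in your strips.

Challenge innervated mutant and wild-type cultures both ways, in separate runs. The human conditions are 1 µM isoprenaline and 30 µM nicotine under 100 nM atropine. Check that the latter works in your system by showing that it speeds innervated wild-type strips and that propranolol reverses this.

Compare the standard deviation of interbeat intervals with baseline and between genotypes, and examine traces for added beats. Cast some mutant strips without ganglia and give them nicotine under atropine as well. Suspect direct drug action only if they become less regular than they were at rest.

If only innervated mutants receiving nicotine lose their rhythm, make the ganglia a permanent part of your assay.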